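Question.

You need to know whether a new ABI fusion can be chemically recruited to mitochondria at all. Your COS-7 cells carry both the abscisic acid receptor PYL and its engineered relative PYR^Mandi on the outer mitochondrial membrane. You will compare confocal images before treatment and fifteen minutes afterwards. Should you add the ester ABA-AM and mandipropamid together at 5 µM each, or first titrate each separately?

Model answer. Related receptors at high doses raise the possibility that a supposedly abolished response survives. Similarly, cells whose p53 is held down by a viral protein still switch on its target genes after heavy DNA damage.

Here, 5 µM ABA-AM does weakly activate PYR^Mandi, even alongside PYL, whereas mandipropamid does not detectably activate PYL. Assigning an effect to PYL would call for about 200 nM, where cross-talk is under 10%.

But this question assigns nothing to either receptor. Both occupy the same membrane, so binding by any route is a true positive. Add both ligands at 5 µM and score the gain in mitochondrial fluorescence.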